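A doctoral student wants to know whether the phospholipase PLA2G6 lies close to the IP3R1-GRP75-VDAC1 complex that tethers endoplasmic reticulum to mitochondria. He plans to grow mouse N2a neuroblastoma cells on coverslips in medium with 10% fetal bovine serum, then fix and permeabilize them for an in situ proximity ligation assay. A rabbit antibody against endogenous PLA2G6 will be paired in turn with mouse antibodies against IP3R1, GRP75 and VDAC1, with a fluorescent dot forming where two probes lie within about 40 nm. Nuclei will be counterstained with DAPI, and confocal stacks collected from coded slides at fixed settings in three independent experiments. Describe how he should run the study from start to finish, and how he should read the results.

Proximity ligation uses secondary antibodies carrying oligonucleotides. When two lie close together, they template a DNA circle, which is amplified into a fluorescent dot. Dots therefore depend on antibody specificity and protein abundance as well as distance.

He should first titrate each antibody by immunofluorescence. He then fixes subconfluent cells, permeabilizes, blocks, and adds each primary pair, followed by the probes, ligation, amplification and DAPI. Each experiment should include single-primary controls, PLA2G6 knockdown or knockout cells, and a rabbit-mouse IP3R1-VDAC1 pair as a positive control. Because crowded membranes produce chance neighbours, he should also pair PLA2G6 with similarly abundant ER and mitochondrial proteins that are not enriched at contacts. He counts dots per cell throughout the coded stacks at a fixed threshold and compares the means, treating the three experiments as the replicates.

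Signals that exceed the negative and bystander controls with all three partners, and fall when PLA2G6 is depleted, would place it within tens of nanometres of the complex, though they would not establish direct binding. One positive pair is weaker evidence, since each partner also occurs outside contacts.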